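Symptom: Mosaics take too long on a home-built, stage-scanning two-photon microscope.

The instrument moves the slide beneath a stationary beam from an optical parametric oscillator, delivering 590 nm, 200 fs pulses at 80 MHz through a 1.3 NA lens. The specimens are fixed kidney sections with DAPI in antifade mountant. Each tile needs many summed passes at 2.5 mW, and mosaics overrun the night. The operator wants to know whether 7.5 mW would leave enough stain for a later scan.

The usual response is to keep power low, on the assumption that bleaching follows its cube and a threefold increase would fade the stain 27 times faster. The flaw is that this exponent is borrowed from other fluorophores. Fixed, mounted DAPI under this illumination can be expected to have a bleaching exponent b above 1 but no higher than 2, and a signal exponent s near 1.7. Moving the stage instead of the beam gives no reason to assume a cube.

For a power ratio r, fading changes by r^b, passes needed by r^(−s), and dose at equal counts by r^(b−s). At 7.5 mW, expect 3–9 times faster fading, up to about six times fewer passes, and roughly 0.5–1.4 times the dose. Budget for the top of that range, or somewhat more, since saturation can start near 7 mW.

These are calculated estimates resting on limited evidence. Confirm them at your normal stage speed as follows.

1. Use a spare stained section in the same mountant.
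2. Measure signal per pass, S, against power at the specimen. Fit s on logarithmic axes below any plateau. Drop back to low power: recovery indicates saturation, while persistent dimming indicates bleaching.
3. Repeatedly scan fresh tiles at 2.5, 5 and 7.5 mW, correcting for oscillator drift. Fit the decay rate per pass, k, taking initial slopes for nonexponential curves. Obtain b from log k against log power.
4. Compare k/S between settings. This bleaching cost per detected photon should decide the matter, so select the fastest setting at which it is acceptable. For exponential decay, the fraction left for the later scan after N passes is exp(−kN).
5. Examine finished tiles at matched counts for signal loss, structural damage and shifts in your measurements.

Repeat the check after retuning, comparing unnormalised decays, since a faster-fading wavelength may remain brighter. Other dyes, mountants, pulse regimes and live specimens need their own measurements.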